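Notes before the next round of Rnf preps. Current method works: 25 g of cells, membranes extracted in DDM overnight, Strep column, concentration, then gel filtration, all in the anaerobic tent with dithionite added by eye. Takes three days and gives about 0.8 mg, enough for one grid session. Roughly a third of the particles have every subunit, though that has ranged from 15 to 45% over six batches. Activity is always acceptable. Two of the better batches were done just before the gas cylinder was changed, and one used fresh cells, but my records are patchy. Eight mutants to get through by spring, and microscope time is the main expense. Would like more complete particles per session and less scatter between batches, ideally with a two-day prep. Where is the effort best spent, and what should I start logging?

My effort is best spent on shortening the extraction and fixing the redox conditions, then screening batches before booking the microscope. Overnight DDM is the likeliest cause of subunit loss, and dithionite by eye is an obvious source of scatter. The cylinder and fresh cells are only weak leads.

1. I'll split one batch of wild-type membranes four ways, comparing overnight with one hour in 1% DDM, each with no dithionite or a measured 1 mM from fresh, buffered anaerobic stock. If neither change helps, I'll try LMNG.
2. I'll score completeness by mass photometry or blue native PAGE, checked against any leftovers from good and bad batches. Activity evidently doesn't discriminate.
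3. For two days, I'll do membranes, extraction and Strep on day one, then gel filtration and grids on day two, concentrating minimally and freezing from the best narrow fractions.
4. If complexes are intact in solution but broken on grids, I'll try a support film. If they remain incomplete, I'll move the tag to the subunit that goes missing. Failing that, I'll compare subunit ratios in small matched tent and air preps, since conditions that protect cofactors don't always preserve subunit contacts. That's a long shot for Rnf, and air may damage its clusters.

The log needs harvest density, paste age, cylinder composition and change date, tent oxygen and hydrogen, catalyst regeneration, dithionite lot and dose, detergent to protein ratio, step times, temperature, gel filtration trace and percentage of complete particles under one fixed classification.

I'll repeat the winning method twice before starting the mutants, and freeze spare grids from each.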